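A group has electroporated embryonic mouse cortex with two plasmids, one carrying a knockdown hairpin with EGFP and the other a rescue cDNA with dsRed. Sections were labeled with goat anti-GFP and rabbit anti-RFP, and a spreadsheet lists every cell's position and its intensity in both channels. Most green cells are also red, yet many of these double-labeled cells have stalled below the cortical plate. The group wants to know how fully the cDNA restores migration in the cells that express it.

The rescue estimate depends on which cells really express both plasmids, so begin with how a green cell comes to be scored red.

Let p be the fraction of green cells that express dsRed, and assume all of these are detected. The remaining 1 − p contain only EGFP. Some rabbit anti-RFP antibodies recognize EGFP too, so a fraction c of that remainder may also score red. Adding the two routes gives the observed overlap:

f = p + (1 − p)c.

Collecting terms gives f − c = p(1 − c), and hence

p = (f − c)/(1 − c).

At c = 1, f equals one whatever p is. High overlap therefore proves nothing until c is known. Red-only cells appear nowhere in these equations and cannot supply it.

Now carry this forward. Only p/f of the apparent double-positives express the rescue plasmid. If, for illustration, f = 0.85 and c = 0.75, then p = 0.4, and over half of the supposedly rescued cells have the knockdown alone. Averaging their positions would make a complete rescue look partial.

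The procedure follows from this.

1. Prepare EGFP-only and dsRed-only tissue, and fix, stain and image it like the experiment, with all antibodies present.
2. Measure c as the fraction of EGFP-only cells scored red, at EGFP levels comparable to the experiment's.
3. If c is appreciable, omit anti-RFP. Loss of the red signal implicates that antibody. Persistence suggests secondary binding, bleed-through or autofluorescence.
4. Replace a cross-reacting antibody and repeat the controls, or image native dsRed in spare sections without anti-RFP, which may miss dim cells. The formula cannot identify individual cells, and it becomes unstable as c nears one.
5. Set thresholds from the controls, reclassify the cells, and compare migration in verified double-positives with knockdown-only and control-hairpin cells.

Evidence for this cross-reaction is limited, and many anti-RFP antibodies are specific, so c must be measured for the antibody in hand.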